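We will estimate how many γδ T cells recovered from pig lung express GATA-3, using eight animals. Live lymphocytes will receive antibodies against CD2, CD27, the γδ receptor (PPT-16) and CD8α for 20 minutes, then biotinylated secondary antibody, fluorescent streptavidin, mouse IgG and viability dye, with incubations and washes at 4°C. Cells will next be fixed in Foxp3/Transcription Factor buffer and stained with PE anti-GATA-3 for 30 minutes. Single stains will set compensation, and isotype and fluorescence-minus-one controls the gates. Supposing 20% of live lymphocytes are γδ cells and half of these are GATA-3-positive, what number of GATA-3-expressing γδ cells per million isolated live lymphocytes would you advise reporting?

Your estimate depends on staining leaving GATA-3 as it was when the cells were isolated. One concern is that PPT-16, clustered by secondary antibody and streptavidin, could stimulate the receptor and alter GATA-3 expression. To move many cells across the gate, however, that signal would have to drive substantial protein synthesis or degradation, which generally takes hours at physiological temperature. Your cells stay at 4°C through short incubations and are then fixed, so any effect should be negligible.

Another possibility is that free binding sites on the secondary antibody could capture the PE anti-GATA-3 and make surface-labelled cells look positive. The mouse IgG step blocks those sites beforehand, and the isotype control should reveal substantial residual capture, so this is also unlikely to matter.

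I would report 100,000 GATA-3-positive γδ T cells per million isolated live lymphocytes, since 1,000,000 × 0.20 × 0.50 = 100,000. That is 10% of live lymphocytes and 50% of γδ cells. Calculate it for each of the eight pigs before summarising, and describe it as a frequency among cells recovered from lung.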